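An immunologist would naturally assume that an antibody carrying a small peptide still binds only where its receptor is. Yet one minimal T-cell epitope binds mouse dendritic cells on its own account, so the conjugate also stains cells that lack the receptor. The general point is that an attachment has chemistry of its own, which can change how its carrier behaves.

**Worked case**

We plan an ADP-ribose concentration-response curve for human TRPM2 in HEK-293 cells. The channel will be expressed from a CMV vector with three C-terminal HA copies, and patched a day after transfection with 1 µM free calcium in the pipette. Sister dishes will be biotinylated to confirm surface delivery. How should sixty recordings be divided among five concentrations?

Every point on this curve would describe a molecule with something added, and additions can create contacts or obstruct existing ones. The channel corresponds to the antibody and the HA repeats to its cargo. The match is imperfect, because the peptide adds binding that a competitor can expose, whereas this tag takes function away and calls for a new construct.

A C-terminal triple HA strongly reduces human TRPM2 currents and almost eliminates its H2O2 response, probably by disturbing the adjacent NUDT9H gating domain. Surface delivery persists, so biotinylation would offer false reassurance. Sixty recordings, however divided, would give a precise underestimate of the current.

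Before allocating them, introduce a stop codon immediately after the first HA repeat, which largely restores function. Spend the first recordings on single-HA, untagged and mock-transfected cells at 0.2 and 0.6 mM ADP-ribose, with calcium matched. Compare peak current divided by capacitance, since full equivalence to wild type is unproven. If the two channels agree, use the scatter of the single-HA recordings to set the number of cells at each concentration.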